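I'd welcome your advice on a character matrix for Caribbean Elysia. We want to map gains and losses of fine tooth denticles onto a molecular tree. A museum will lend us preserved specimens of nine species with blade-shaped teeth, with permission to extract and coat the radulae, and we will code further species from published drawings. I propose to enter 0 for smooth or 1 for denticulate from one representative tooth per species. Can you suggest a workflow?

Each cell in your matrix will come from a ribbon of teeth of different ages. Unused teeth lie in the ascending limb, one tooth is active, and older ones pass into the descending limb. Choosing a representative assumes that they all agree, yet in Elysia aowthai one ribbon can include both smooth and finely denticulate edges. On very limited evidence, denticles can be present on an older tooth when the active one seems to have none. The cause is undetermined. It isn't established that your Caribbean species do this, so you need to look, because a mistaken 0 could appear on the tree as an evolutionary loss.

1. Dry the radulae, coat them with gold and use a scanning electron microscope at 15 kV. Light optics may not reveal fine denticles at all.
2. Photograph each ribbon at low magnification, so that every close-up can be located relative to the active tooth.
3. Score the active cutting edge, then compare the descending teeth with it. Don't substitute an unused tooth as your standard, since denticles are reported to be irregularly distributed.
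4. If an animal shows both states, record it as mixed and supply an image and position for each. One unmistakably denticulate tooth establishes that it makes denticles.
5. If everything so far is smooth, work through all the clean, intact edges you can see in both limbs. Put that coverage beside the score.
6. Check the basis of each published description. Mark "smooth" as unconfirmed when it comes from light microscopy or a lone tooth.
7. Where edges vary within animals, don't use them alone to distinguish species. Consult tooth tips, pericardium, dorsal sinuses and your DNA data too.

For the mapping, code mixed animals as having denticles and annotate the mixture. Leave unconfirmed records as unknown, and reserve 0 for radulae that remain smooth after step 5.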